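Can an assay be decided before it starts? Cancer cells are often tested for their ability to form colonies in soft agar. A line that normally does so can almost entirely fail after several days on reduced serum, even though the agar supplies the full amount. This suppression has no known explanation.

Mice of the C57BL/6J strain learn to fear a tone more readily after seeing it paired with shocks to others. Housing the observers singly, starting a day before they watch, weakens their later learning under the same training. This too is unexplained.

These cases share a pattern: what the subjects experienced beforehand continues to shape their response after conditions have been made uniform.

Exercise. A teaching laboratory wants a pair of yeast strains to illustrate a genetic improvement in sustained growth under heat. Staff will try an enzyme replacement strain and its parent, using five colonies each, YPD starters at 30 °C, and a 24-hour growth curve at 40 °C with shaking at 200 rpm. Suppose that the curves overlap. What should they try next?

Solution. The recorded day comes directly after an unrecorded period in different conditions, and such periods can leave a lasting mark. The starter culture matches the serum history or the housing, while the growth curve matches the colony count or fear test. Here the influence may make unlike strains look alike, possibly because both inherit enzymes and lipids made at 30 °C. Staff could then throw out a suitable pair. With cells and mice, one guards against a harmful history and matches the controls. These yeast already have matching, healthy histories, so something further is needed.

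Since a heat-growth benefit may be undetectable for the first day or two, staff should next passage both strains at 40 °C. Every 24 hours, they should read each lineage and restart it at OD600 0.1 in 20 mL of YPD. The volume to transfer, in mL, is 0.1 × 20 divided by the measured OD600. They should continue for about seven passages, even if the first two show nothing, and compare 24-hour densities once these hold steady.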